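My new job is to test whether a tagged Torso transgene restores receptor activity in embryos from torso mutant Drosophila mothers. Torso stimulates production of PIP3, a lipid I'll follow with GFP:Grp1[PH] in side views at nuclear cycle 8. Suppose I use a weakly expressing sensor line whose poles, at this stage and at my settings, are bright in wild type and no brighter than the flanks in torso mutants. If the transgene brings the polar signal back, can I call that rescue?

What matters is whether these poles could be bright without the receptor. That does happen in early Drosophila embryos that express GFP:Grp1[PH] strongly. Both ends stay enriched with no maternal Torso, so in such a line a dead transgene could pass for a working one.

In my line, though, removing Torso removes the enrichment, at the very stage and settings I'll be using. That is the comparison that makes a side view trustworthy. Whatever produces the leftover signal in strong lines, I have none to explain, and so I have no reason to cross in extra markers or interfere with PIP3 synthesis.

I'll run an ordinary rescue experiment with true wild type, the mutant, and the mutant carrying the transgene. All three get the same mounting and acquisition. For each embryo, I'll subtract background, divide polar cortical intensity by flank cortical intensity, and then compare the groups.

If the transgene returns that value to the wild-type range, I'll report that tagged Torso rescues the polar sensor response.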